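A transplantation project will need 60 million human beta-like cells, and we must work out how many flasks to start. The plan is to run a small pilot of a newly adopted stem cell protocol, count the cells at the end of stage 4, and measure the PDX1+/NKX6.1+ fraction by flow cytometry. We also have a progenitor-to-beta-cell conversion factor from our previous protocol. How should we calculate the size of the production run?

The usual calculation multiplies the progenitor count by the old conversion factor, which wrongly assumes that all double-positive cells are equally productive. In at least one protocol without BMP inhibition, they express intestinal CDX2 and give very few beta-like cells.

Let N be stage 4 cells per flask, p the double-positive fraction, and e the C-peptide+/NKX6.1+ cells obtained per progenitor. Yield per flask is Y = N × p × e. The pilot supplies N and p, but e can be tiny while both look excellent. We must therefore carry sister cultures through endocrine induction and measure Y.

To guide any repair, co-stain CDX2 at stage 4 and calculate q = triple-positive cells ÷ all PDX1+/NKX6.1+ cells. If q is high, induction is poor and the recipe lacks a BMP inhibitor, add 50 ng/mL Noggin throughout stages 2–4, alongside the original recipe. Rescue may be partial, and low q does not guarantee high e, so measure Y for both.

Choose the recipe with the better Y, and start at least 60 million ÷ Y flasks.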